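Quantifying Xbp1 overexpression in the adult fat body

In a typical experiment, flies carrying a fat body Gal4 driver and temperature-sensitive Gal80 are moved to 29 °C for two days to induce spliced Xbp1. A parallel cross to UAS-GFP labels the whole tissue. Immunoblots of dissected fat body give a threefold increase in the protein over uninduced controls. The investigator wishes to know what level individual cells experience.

The essential measurement is the proportion of cells that accumulate Xbp1. A reporter maps driver activity, but a second protein under the same control may be detectable in only a minority of the labeled cells. Immunoblots average over this variation, however reproducible they are.

Stain induced and control tissue for Xbp1 itself, keeping age and temperature schedule the same as for the blots. Outline all nuclei in a separate DNA channel and measure unsaturated, background-corrected signal. Where the entire distribution moves upward together, accept the bulk ratio. Where it divides, use the controls to define a positive cell and determine the positive fraction, f, per animal.

A bulk ratio B then corresponds to R = 1 + (B − 1)/f in positive cells. For illustration, B = 3 and f = 0.2 imply elevenfold induction in those cells and none in the typical cell. The formula presumes equal sizes and baselines, and it overestimates R if apparently negative cells are weakly induced.

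Such mosaicism is too sparsely documented to be assumed or dismissed for a new construct. Without staining, label B as a tissue mean.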